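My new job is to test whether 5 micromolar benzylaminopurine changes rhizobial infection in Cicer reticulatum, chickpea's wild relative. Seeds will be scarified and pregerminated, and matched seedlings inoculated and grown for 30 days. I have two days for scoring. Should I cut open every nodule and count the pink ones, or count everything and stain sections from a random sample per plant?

Wild seed germinates unevenly, but starting from matched seedlings deals with that.

The full census is tempting, yet it takes a single badge of identity into a different species and a different physiological state. Nobody has surveyed what else wears the badge there, and counting more objects won't remove impostors. I'm reminded of anti-CD4, meant to deplete helper T cells, which can also slow a mouse myeloma, probably because the tumour shares the target.

Here the hormone may induce pseudonodules. If they turn pink, I'd overstate infection in treated plants and might report a benefit that isn't there. Cultivated chickpea's mature pseudonodules can be pink, with peripheral vasculature, despite lacking rhizobia, so a cut face proves nothing about infection. I can only suspect that of its relative, and uninoculated treated plants should tell me.

I'll take the second route, sampling pink and pale alike. Central sections go into 0.05% toluidine blue at pH 4.4, with inoculated solvent plants as positives. Large central cells with dark purple contents will define infection, and I'll multiply each plant's total by its own infected fraction.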